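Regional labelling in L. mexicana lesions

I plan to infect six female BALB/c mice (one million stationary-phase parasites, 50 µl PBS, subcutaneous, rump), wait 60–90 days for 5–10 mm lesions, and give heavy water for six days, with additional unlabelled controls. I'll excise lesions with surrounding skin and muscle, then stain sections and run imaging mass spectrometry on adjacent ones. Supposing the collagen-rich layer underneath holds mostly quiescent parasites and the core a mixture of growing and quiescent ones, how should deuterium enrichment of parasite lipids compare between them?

I start with how the label gets in. Heavy water equilibrates with body water, and deuterium enters stable carbon-hydrogen bonds as lipids are made. Growing amastigotes must build new membranes, whereas quiescent ones mainly carry out maintenance. Lesion amastigotes double on a rough timescale of one to two weeks, so six days should label growing cells appreciably without bringing everything to the same plateau. Collagen won't keep the label out, because water crosses these distances in hours at most.

I do wonder whether a million parasites injected under the skin could create the deep, collagen-rich niche, which a small intradermal dose might not produce. That is plausible, and it would matter if I wanted to claim the same architecture for sand fly infections. But the comparison here is between two regions of the same lesions, with their parasite states already supposed. To change the answer, the inoculation would have to make quiescent parasites synthesise lipid as quickly as growing ones two to three months later, and I see no reason for that.

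I also consider whether host lipids or sparse parasites could distort the deep layer's signal. Using parasite-specific ions, such as inositol phosphoceramides, and matching them to the stained sections largely deals with host material. Enrichment is a ratio within an isotope envelope, so fewer parasites make it noisier without inherently lowering it, provided the peaks are above background. The unlabelled controls supply the natural abundance correction.

I therefore expect lower deuterium enrichment in parasite lipids from the collagen-rich layer, probably a little above the unlabelled baseline because maintenance continues. The core should be more enriched on average and more variable, with high and low patches wherever growing and quiescent parasites are separated by more than a pixel, and intermediate values where they are mixed. Its quietest patches may resemble the underlying layer.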